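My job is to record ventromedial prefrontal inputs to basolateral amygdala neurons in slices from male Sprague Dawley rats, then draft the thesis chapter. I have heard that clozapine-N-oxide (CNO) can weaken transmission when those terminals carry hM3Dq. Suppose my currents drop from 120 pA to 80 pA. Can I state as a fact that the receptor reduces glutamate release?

No, I can only call that the likely explanation. Suppression of about a third does occur here, but the downstream mechanism is unknown, and rundown or receptor-independent CNO effects could contribute. Since labs get differing results, I need to establish the direction myself, recording before and during CNO in interleaved hM3Dq and receptor-free slices. If controls move too, I'll run vehicle alone. A higher paired-pulse ratio would support reduced release without proving it. For a drop confined to hM3Dq slices, I'll write that CNO suppressed transmission, probably by lowering glutamate release.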